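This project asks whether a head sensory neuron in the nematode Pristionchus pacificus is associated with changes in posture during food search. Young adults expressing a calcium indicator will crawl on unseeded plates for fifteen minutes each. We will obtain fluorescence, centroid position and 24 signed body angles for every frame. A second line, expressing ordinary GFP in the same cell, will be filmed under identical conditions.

**Outcomes.** Undulation and turning will be measured separately. In C. elegans they tend to trade off, leaving overall curvature nearly unchanged, and tests of bend direction or phase may also overlook the shift.

**Calculation.** We will fit principal components to pooled wild-type P. pacificus postures, including runs and turns, and retain this basis throughout. Each frame's reconstruction from the first two components defines undulation. The entire residual defines turning. Summing absolute angles within each gives its amplitude.

**Validation.** Neural evidence for this approach comes from one C. elegans neuron, so transfer needs checking. Four components should explain roughly 85% of variance or more, undulation frequency should track speed, and turning amplitude should follow path curvature. Large residuals will be inspected for tracking errors.

**Primary comparison.** Excluding reversals and pauses, we will average both amplitudes and total bending around calcium peaks, however weak the overall correlations. We will compare two-second baseline and peak windows across animals, with GFP recordings and time-shifted traces as controls.

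**Interpretation.** Opposing changes will count as one finding, a shift in bending type, without implying causation.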